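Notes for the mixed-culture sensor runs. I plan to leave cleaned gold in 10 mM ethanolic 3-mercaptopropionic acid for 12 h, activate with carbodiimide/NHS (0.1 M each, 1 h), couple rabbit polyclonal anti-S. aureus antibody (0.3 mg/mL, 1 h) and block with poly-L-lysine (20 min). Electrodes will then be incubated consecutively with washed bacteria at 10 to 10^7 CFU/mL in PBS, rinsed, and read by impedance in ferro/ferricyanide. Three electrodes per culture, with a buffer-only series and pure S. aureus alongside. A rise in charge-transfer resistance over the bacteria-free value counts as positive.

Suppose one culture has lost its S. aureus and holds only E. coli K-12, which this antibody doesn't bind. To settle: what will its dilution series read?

What does my electrode actually sense? Charge-transfer resistance reports how easily ferro/ferricyanide reaches the gold, so anything that covers the surface or makes it more negative raises it, whether or not an antibody is involved.

That makes me look at the block. Poly-L-lysine is a polycation routinely used to stick cells to surfaces. It will coat the carboxylated monolayer, and E. coli, with its negatively charged lipopolysaccharide, should adhere. The salt in PBS weakens that attraction, but a rinse is unlikely to undo so many contacts. The positive coating also attracts the anionic probe, so bound cells would both obstruct the surface and mask that charge. Consecutive incubations let them accumulate.

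Could the short thiol layer also drift during repeated readings? It could, but my buffer-only series measures that. Neither control reveals nonspecific capture, since buffer has no cells and pure S. aureus should rise anyway.

So I expect the E. coli series to read falsely positive, with resistance climbing with concentration, most clearly at the upper dilutions of the range near 10^7 CFU/mL. The onset needs measuring. I would quench with ethanolamine, block with BSA instead, and set my threshold using E. coli alone and electrodes carrying nonimmune rabbit IgG.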